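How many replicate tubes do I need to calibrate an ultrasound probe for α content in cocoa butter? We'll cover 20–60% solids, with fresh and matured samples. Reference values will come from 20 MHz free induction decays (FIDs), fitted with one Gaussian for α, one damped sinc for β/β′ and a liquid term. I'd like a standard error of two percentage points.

Before counting tubes, notice that every reference value depends on the same untested shapes. A faulty fixed assumption pushes the estimates off in a way that repetition can't average out. Dengue prevalence inferred without confirmed diagnoses can read high, probably because blood counts are assumed to behave identically across sites, and resampling won't expose that bias.

For you, the assumption is that one sinc describes β/β′. The Gaussian probably absorbs the excess, so your probe would learn to call stable crystals α.

This fit can put up to about 30% of the signal into absent α, and reverse which polymorph dominates at low solids. So first record 100 µs of FID plus a CPMG echo train. Fit non-negative distributions: α Gaussians limited to 11–13 µs, β/β′ sincs with additional 17–45 µs exponentials, semisolid from 50 µs to 2 ms, and liquid beyond. This tracks diffraction much better, but remains semi-quantitative, so confirm representative standards that way. Then estimate the scatter in a pilot. At low solids, allow for a standard deviation of 4–7 points, which means 4–13 tubes per condition for your target.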